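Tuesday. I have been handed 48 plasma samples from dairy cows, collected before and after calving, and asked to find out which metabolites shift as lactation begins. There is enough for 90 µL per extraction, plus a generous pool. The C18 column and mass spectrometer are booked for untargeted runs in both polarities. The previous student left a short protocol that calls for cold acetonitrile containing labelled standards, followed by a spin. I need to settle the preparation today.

A quick run of that protocol could report metabolites as faint or erratic when the extraction made them so. Hydrophobic compounds may leave with the proteins that carry them, and my standards could look perfect because they had no time to bind. That mechanism is unproven, but it would explain why acidifying first helps.

So I want 1% formic acid in the plasma before any solvent touches it. Dividing 90 µL by (10 − 1) gives 10 µL of 10% aqueous stock. I will vortex, hold each tube equally briefly on ice, mix in 400 µL of cold acetonitrile, chill and spin. Blanks and pools get the same. A smaller dose would fall short, and I cannot rescue the supernatant by acidifying it afterwards.

I should not assume the gain carries over to cattle, so I will first extract five pool aliquots each way. I am looking for higher intensity in both polarities, lower coefficients of variation mainly in positive mode, and no loss of our priority compounds, especially amino acids. Whichever preparation wins, all 48 samples get it.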